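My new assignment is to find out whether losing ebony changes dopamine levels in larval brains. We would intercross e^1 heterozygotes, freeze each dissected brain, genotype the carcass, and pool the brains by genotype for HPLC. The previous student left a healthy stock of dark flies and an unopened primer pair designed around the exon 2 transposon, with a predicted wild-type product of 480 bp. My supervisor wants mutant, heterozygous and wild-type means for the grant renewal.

A rushed comparison could put mutant brains into the wrong pools. The e^1 allele can give a wild-type-sized product across its annotated insertion, in which case every carcass would read as wild type. With a transposon primer added, homozygotes would at best join the heterozygotes. I might even conclude that the missing mutants had died. Once the brains are pooled, I cannot undo any of this.

So I will settle the allele before making crosses.

1. I will run the inherited primers on dark homozygous adults and wild-type controls. Experience elsewhere is mixed, and our stock could differ. A 480 bp band from the dark flies ends this assay, although it would not mean that e^1 is functional or has no insertion elsewhere.
2. Since our question only requires loss of function, I will order e^11. It has a deletion of roughly 500 bp and no detectable Ebony protein.
3. I will compare overlapping amplicons across the gene in e^11 and wild-type adults, then sequence the shortened one to locate the breakpoints.
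4. I will design primers outside them, aiming for 1,000 bp from wild type and about 500 bp from the deletion.
5. I will outcross to our control background for about six generations, so that background differences are less likely to pass for an ebony effect.
6. I will make sure that carcasses of known heterozygotes give both bands. If the short product swamps the long one, carriers will dilute my mutant pool. Intercross counts should be near 1:2:1 before I combine any brains.
7. If we need proof of loss, I will use a western blot. Ebony mRNA can be elevated in e^11, so quantitative RT-PCR could make me discard a good stock.

Only then will I measure dopamine. Alleles can differ biologically, so I will report the result as specific to e^11 until RNAi supports it.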